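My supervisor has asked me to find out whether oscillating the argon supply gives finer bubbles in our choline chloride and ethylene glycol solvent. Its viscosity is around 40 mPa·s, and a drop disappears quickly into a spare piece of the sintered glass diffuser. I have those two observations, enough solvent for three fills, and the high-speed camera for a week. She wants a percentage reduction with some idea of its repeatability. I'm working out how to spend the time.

A wetted diffuser in a liquid this thick can remember being oscillated. Its steady bubbles come out something like 25–45% smaller afterward, probably because backflow leaves liquid narrowing the pores. That could wear off in half an hour or stay until I dry the glass. I therefore get one chance at a true baseline per fill, and my usual habit of interleaving would shrink the very difference I want.

I'll begin with everything clean and dry, and align the optics on steady argon. The cell stays valved off while I find the oscillator's settings.

When the diameter levels out, I'll take every steady video, spacing them across forty minutes to match the planned oscillatory block. Their trend gives me the drift. I must check that the files are usable before moving on, because I can't go back for more.

Then I'll start oscillating, adjust to the same mean flow at the cell outlet, wait for a stable size and record for forty minutes.

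Afterward I'll restore steady flow and take a video every ten minutes for at least an hour. These go in their own folder, marked with elapsed time. I won't average them into the baseline or draw a drift line through them.

With number-mean diameters S before, O during and P after, my reduction is 1 − O/S and my carryover is 1 − P/S. I'll believe the reduction if S − O is well beyond the projected drift. I'll also superimpose the histograms, where carryover may resemble a mixture of the first two conditions. A plateau won't count as recovery unless the mean and shape are both back within the starting scatter.

Fill two is my independent repeat, after I drain, wash and dry the cell and diffuser and confirm that S returns. Fill three will get steady gas throughout. Little is known about this effect across different rigs, so I need to see how mine changes without any pulsing.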